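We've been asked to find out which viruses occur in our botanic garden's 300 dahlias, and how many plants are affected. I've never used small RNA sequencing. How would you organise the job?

I'd sequence pools to learn which viruses are present, then test individual plants by RT-PCR to count infections. Small RNA sequencing reads the fragments plants make when attacking viruses, so it detects RNA viruses, DNA viruses and viroids. Some infected plants make so few fragments that even a heavily infected pool can look negative.

Sample every plant before summer heat, combining three young, expanded leaves from different shoots. Record cultivar and symptoms, avoid carrying sap between plants, and freeze duplicates at −80 °C. Extract individually with CTAB or a kit that retains small RNAs, trying a few first, since standard columns lose them.

Combine equal amounts of RNA into 30 pools of ten, keeping part of each extract. Have a facility prepare the libraries, typically from about 1 microgram each, and sequence 20 million single-end reads per pool, including a known positive and a virus-free control. VirusDetect is a good starting point for analysing trimmed reads. Trust broad genome coverage, and treat scattered hits as leads to test.

Expect dahlia mosaic viruses, tobacco streak, cucumber mosaic, tomato spotted wilt and possibly viroids. Test all 30 pools by RT-PCR for everything found or expected, including pools negative by sequencing. Sequence products to confirm them, then test every member of the RT-PCR-positive pools for your counts. Dahlias carry integrated caulimovirus sequences, so use assays that distinguish these from infectious viruses. Agree beforehand how to report regulated finds such as potato spindle tuber viroid.

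Allow three to four months. If your facility rarely handles small RNA, ribodepleted total RNA works well with the same design.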